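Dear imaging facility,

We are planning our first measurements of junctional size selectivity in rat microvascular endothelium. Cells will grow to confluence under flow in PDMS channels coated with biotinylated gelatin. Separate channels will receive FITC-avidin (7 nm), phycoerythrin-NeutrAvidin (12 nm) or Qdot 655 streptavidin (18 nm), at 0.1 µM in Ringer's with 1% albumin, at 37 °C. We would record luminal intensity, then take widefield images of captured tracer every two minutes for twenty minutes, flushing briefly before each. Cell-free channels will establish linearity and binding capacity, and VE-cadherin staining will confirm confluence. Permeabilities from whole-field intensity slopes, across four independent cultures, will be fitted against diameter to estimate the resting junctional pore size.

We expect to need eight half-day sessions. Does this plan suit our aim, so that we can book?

Your camera will collect all fluorescence remaining after the flush, so I need to consider how much of it actually crossed a junction. Whole-field intensity includes tracer captured beneath junctions, but also tracer stuck to the glycocalyx, held in vesicles, delivered by transcytosis or admitted through occasional gaps. At 37 °C with albumin present, vesicular uptake should be active. Resting junctions may pass very little at 12 or 18 nm, so these other contributions could dominate.

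If the junctions passed none of your tracers, I could still imagine three rising signals with different slopes, and the fit would return a plausible pore size. Cell-free channels cannot expose that problem. VE-cadherin staining establishes general confluence, but does not show where the tracer went.

The probes also differ in more than diameter. Avidin is strongly positive at physiological pH, whereas the phycoerythrin conjugate and coated quantum dots are likely to be neutral or negative. Avidin should therefore bind the negative glycocalyx and enter cells more readily. Because it is also your smallest probe, its charge could masquerade as size selectivity.

Other worries seem smaller to me. Normalising to luminal intensity handles differences in brightness, and your cell-free channels address saturation of the gelatin. Flushing could disturb junctions, but cells grown under flow should tolerate brief rinses at a similar shear.

I am fairly confident that the present plan risks giving a pore size that does not describe the junctions, so I would book one pilot session with two changes before committing to eight. First, replace FITC-avidin with fluorescent NeutrAvidin. Second, replace whole-field slopes with confocal measurements at the gelatin plane, registered to cell borders, so that capture beneath intact junctions is scored separately from gaps, vesicles and deposits under cell bodies. Fit only the junctional signal, and if the larger probes show none above the neighbouring background, report an approximate size limit instead of a fitted pore diameter.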